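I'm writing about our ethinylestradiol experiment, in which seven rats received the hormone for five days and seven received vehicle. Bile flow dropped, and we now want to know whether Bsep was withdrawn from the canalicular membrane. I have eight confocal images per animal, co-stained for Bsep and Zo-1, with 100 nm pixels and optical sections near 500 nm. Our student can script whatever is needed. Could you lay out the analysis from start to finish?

The key decision is to read Bsep at the tight junctions and omit the canalicular center. Although the center looks like the ideal membrane sample, your sections may catch microvilli in one place and open lumen in another. That probably explains why center ratios and inside/total fractions distinguish groups less well. Two equally bright junctions show where membrane is in focus.

1. Inspect some long trial profiles to see where Bsep plateaus in the cytoplasm, and note your canalicular widths.
2. Have the script extract profiles 8 µm long and 0.3 µm wide, perpendicular to straight, unbranched canaliculi.
3. Filter using only Zo-1. Demand flat tails, two peaks 0.8–2.5 µm apart (adjusted to your widths), heights within 15%, and a valley below 20% of the lower peak. Uneven peaks suggest a tilted canaliculus. Only a few percent may pass.
4. Rank what remains, giving symmetry and valley depth equal weight, and take the top 20–30 per image. This helps prevent spurious differences between controls.
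5. Sum Bsep from both sides in three fixed zones. M is 0.5 µm centered on each Zo-1 peak, N is the next 0.5 µm away from the lumen, and F is a 1 µm window deeper in the cytoplasm, placed consistently throughout.
6. Calculate M/(N + F) for every profile. It drops as Bsep moves inward.
7. Average within each rat and compare the two sets of seven values, for example with a rank-sum test. Single profiles will overlap heavily and are not independent replicates.
8. Confirm that the mean Zo-1 trace has two symmetric peaks, that vehicle rats resemble one another, and that a sample with established retrieval gives a reduced ratio. Report whole-profile variance alongside as a second measure.

Those checks matter because the evidence ranking these measures is limited and the optical explanation has not been tested. You need two resolved junction peaks, and you should revalidate if you move to thicker sections or another tissue.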